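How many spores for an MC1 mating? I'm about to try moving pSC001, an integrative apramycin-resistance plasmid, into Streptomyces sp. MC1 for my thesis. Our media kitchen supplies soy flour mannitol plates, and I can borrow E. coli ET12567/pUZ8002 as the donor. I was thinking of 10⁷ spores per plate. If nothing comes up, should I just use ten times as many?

Keep 10⁷ spores and change the plates. MC1 grows on soy flour mannitol, but pSC001 matings give no clones on it. They do work on casein starch agar, for reasons that remain unclear. Ask the kitchen for 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar per liter, pH 7.0, plus 10 mM MgCl₂.

Borrow S17-1 too. With this strain, plasmid and agar, it typically delivers 10–30 times as many clones as ET12567/pUZ8002. For a different isolate, you would compare both donors on both agars.

Give the spores ten minutes at 50 °C, followed by two hours in 37 °C broth. Spread them with 10⁷ washed donor cells, and run a plasmid-free donor control. Leave them 14–20 hours at 30 °C, then overlay nalidixic acid and apramycin, each at 50 µg/mL of total plate volume.

On day ten, expect shiny, creamy yellow colonies without spores. They resemble contaminants but look normal again on plain casein starch agar. Restreak them under selection without added magnesium, and keep those that pass PCR at both plasmid–chromosome junctions.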